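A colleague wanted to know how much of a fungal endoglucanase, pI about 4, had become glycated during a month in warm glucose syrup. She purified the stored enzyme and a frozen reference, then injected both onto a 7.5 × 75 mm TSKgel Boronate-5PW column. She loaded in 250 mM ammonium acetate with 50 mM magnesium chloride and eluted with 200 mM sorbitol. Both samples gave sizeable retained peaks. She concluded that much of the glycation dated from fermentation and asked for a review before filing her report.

The conclusion is premature, because the loading buffer could account for the reference peak. With an intact acidic protein, this much ammonium acetate and magnesium can make unglycated molecules stick, inflating the result. Salt may screen the charge repulsion that otherwise keeps them off the column, although that explanation is untested. Repeat the measurement as follows.

1. Purify both samples by size exclusion to remove free sugar and other UV absorbers.
2. Make the loading buffer with 100 mM ammonium acetate (7.71 g/L), adjusted to pH 8.6 with sodium hydroxide. Leave out magnesium and other salts. This is the most important change, and it can still capture most glycated protein.
3. Make the eluent by including 400 mM sorbitol (72.9 g/L) in that buffer. Using 200 mM may leave protein behind.
4. At 0.8 mL/min and 40 °C, load for 6 minutes, elute for 10, clean with 100 mM acetic acid for 5, and re-equilibrate.
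5. Run replicates of both samples at several ammonium acetate concentrations. Choose the one that minimizes reference binding while remaining repeatable. The starting values rest on one enzyme and one column type, so this check is necessary.
6. Confirm that extra sorbitol does not enlarge the bound peak.
7. From blank-corrected 280 nm traces, calculate apparent glycation as bound area / (bound area + flow-through area). Report the reference alongside the stored sample.
8. Examine both fractions by intact mass spectrometry, looking for +162 Da per glucose. Consider more salt only if substantial glycated enzyme flows through. Look for unglycated species in the bound fraction too, since a stress-induced −18 Da variant can bind, and subtracting the reference cannot correct for it.

If activity will be measured and the enzyme is sensitive to alkali, acidify the fractions immediately with acetic acid. Keep the loading buffer alkaline, since binding can vanish below pH 6.5.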